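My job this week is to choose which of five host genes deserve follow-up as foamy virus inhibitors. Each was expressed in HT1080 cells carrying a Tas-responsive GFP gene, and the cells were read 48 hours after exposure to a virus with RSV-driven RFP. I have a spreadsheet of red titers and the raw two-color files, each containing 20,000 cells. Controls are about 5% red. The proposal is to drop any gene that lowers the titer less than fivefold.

I cannot make that cut from red titers, because the RSV promoter works without Tas. A gene that strongly represses the viral internal promoter could leave many cells red and be discarded. Its main effect would be on the share of red cells that turn green.

That share probably starts low. With silent and defective genomes also marked, I should anticipate about 10% in controls. The number is not well established across systems, so I will check it in these files.

At that level, each control holds just 100 double positives. A candidate with red fraction f = 0.02 and green share p = 0.01 would give four, too few to rank reliably. I will treat the files as pilots and rerun each condition with N = k/(f × p). Choosing k = 100 gives a relative error, sqrt((1 − p)/k), near 10%, and requires 500,000 cells for that candidate.

Then I will shortlist using titer and share together. If we confirm hits with Tas-linked RFP, I should look for falling titers, since repressed cells will lose both colors and overlap will remain high.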